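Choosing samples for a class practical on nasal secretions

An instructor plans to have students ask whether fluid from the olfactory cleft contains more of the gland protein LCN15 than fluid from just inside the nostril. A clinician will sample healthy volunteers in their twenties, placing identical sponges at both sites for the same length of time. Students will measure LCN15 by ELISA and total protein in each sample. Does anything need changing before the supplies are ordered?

Check first whether the collection method could distort the answer. It matters when the aim is to obtain plenty of LCN15 per unit protein from young adults with normal smell, because a head-down saline lavage gives about tenfold more than a cleft sponge. It also matters when a lavage is compared with a nostril sponge, since site and method then change together.

This practical asks only about site, and both sites are sampled in the same way. A cleft sponge does pick up olfactory secretion, so the design suits the question. Replacing it with lavage would spoil the match.

Recover the fluid from both sponges identically and measure total protein. Try a few dilutions before the class to find ones that fall within the ELISA standard curve, as sponge fluid taken down to 2.5 µg/mL protein can read below the lowest standard. Correct each reading for its dilution, divide by the sample's protein concentration, and compare the two sites within each volunteer. Order the sponges and run the practical as planned.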